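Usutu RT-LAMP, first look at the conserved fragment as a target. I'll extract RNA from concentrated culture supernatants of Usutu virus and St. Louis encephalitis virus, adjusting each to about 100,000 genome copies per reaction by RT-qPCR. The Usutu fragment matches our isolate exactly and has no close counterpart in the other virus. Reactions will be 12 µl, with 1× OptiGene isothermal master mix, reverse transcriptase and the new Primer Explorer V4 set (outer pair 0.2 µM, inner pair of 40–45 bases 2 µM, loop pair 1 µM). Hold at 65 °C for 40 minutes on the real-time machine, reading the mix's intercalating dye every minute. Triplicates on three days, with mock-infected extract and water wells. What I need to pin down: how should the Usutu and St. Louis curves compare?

LAMP requires coordinated recognition of six target regions, with two more for the loop primers. The Usutu isolate matches exactly, and 100,000 copies is ample. St. Louis encephalitis virus has no close counterpart to the fragment, so occasional mispriming is very unlikely to build the looped structure needed for exponential amplification.

Primer-derived amplification deserves consideration, because the inner primers are long and concentrated and the dye reports any double-stranded DNA. However, these are ordinary LAMP concentrations, the design software screens for complementarity, and such background usually appears late and erratically. To obscure the comparison, it would have to rise about as early as a strongly positive reaction. It would also appear in the water and mock-extract wells, so it would be unlikely to pass for viral detection.

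The Usutu wells should therefore give steep sigmoidal curves, rising at roughly 10–20 minutes and then reaching a plateau, while the St. Louis wells stay at baseline through 40 minutes, like the negative controls. An isolated late rise would suggest primer background or carryover, which a melting curve can help distinguish. The expected result supports the fragment as a target that discriminates between these two viruses at this input.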